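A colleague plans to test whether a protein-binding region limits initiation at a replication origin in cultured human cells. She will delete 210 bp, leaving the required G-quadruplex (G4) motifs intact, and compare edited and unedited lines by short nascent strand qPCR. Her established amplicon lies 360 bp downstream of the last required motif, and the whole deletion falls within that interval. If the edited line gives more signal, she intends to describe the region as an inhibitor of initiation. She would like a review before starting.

Most people would keep the established primers, since an identical product seems to guarantee a fair comparison. Here it would mean measuring the unedited origin 360 bp from the motif and the edited origin only 150 bp from it. The plan changes the measuring position along with the origin.

That matters for a shortened β-globin origin inserted at one locus in chicken DT40 cells, where bringing the amplicon less than 200 bp closer about doubles the signal. Most of that apparent gain disappears at the original spacing. The effect isn't established for her human origin, so she should not divide by two. She should match the distance and gauge the effect in her own cells, as follows.

1. Map both alleles from their actual sequences. Count 3′ along the G-rich strand from the last required G4 to the amplicon, with the same landmarks in each, and confirm the two distances.

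2. Design a pair for the edited line about 210 bp further into the flank, which puts it back near 360 bp. Keep the established pair for the unedited line. This is the essential change to the plan.

3. Calibrate each pair on genomic DNA from the line in which it will be used, including both pairs in the edited line. Otherwise, a difference in efficiency could look like an effect of position.

4. Run the established and new pairs on a single nascent strand preparation from the edited line. The origin and the sample are then the same, so a gap beyond replicate scatter shows that amplicon choice affects her comparison.

5. Compare the edited line's new amplicon with the unedited line's established one. An increase that appears only at the nearer amplicon would not justify calling the region an inhibitor.

I recommend approving the experiment with the extra pair and basing the conclusion on the two readings taken near 360 bp.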